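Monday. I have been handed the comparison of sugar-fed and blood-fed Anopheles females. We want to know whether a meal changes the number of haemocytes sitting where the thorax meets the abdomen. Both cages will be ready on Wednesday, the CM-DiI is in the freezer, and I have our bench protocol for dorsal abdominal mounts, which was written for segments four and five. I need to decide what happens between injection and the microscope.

Above all, I must count before I cut anything. Our usual mount would rupture the flight muscles, which then pick up CM-DiI and outshine the haemocytes beside them, leaving me with too few at the junction. I cannot rely on washing or fixing to prevent that. After labelling, I will chill each female, restrain her whole with her back facing the objective, and move the wings clear without squeezing the thorax. Then I will count straight away through the cuticle, using identical landmarks and checking that cells are comparably visible on both diets.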